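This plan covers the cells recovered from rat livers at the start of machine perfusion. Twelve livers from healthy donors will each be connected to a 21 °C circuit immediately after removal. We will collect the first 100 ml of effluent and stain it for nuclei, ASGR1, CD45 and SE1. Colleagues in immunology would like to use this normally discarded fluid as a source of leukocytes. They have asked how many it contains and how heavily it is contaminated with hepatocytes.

We will analyze the first effluent directly and take its composition at face value. A low hepatocyte share in this fraction can mislead when it is used to grade livers after long cold storage, because severely injured organs yield intact hepatocytes only later. That situation calls for perfusate accumulated over the full recirculation. These livers go straight from healthy donors onto the circuit, so there is no storage injury for a low reading to conceal.

1. Use the same cannulation procedure, perfusate and pressure limits for all twelve organs. Record any interruption in flow.
2. Collect the first 100 ml in one vessel and mix it gently before taking an aliquot, since hepatocytes settle quickly. Record the aliquot volume.
3. Concentrate and stain the cells within an hour, using identical centrifuge settings throughout. On the first run, check the supernatant to confirm that leukocytes are being recovered.
4. Set gates with unstained and single-stain controls. Exclude debris and doublets, and retain whole nucleated cells.
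5. Count CD45-positive cells as leukocytes. Count ASGR1-positive cells lacking CD45 and SE1 as presumed hepatocytes.
6. Calculate each share as 100 × cells of that type / all nucleated cells. Use counting beads and the aliquot volume to estimate the totals in 100 ml.
7. Report each liver's values, followed by the median and range. Treat the liver as the experimental unit, averaging any replicate tubes.

Fresh livers are expected to release mostly leukocytes, with hepatocytes well below one percent. That expectation has a narrow evidence base, so our own counts will decide whether the fluid meets the immunologists' needs. An unusually high hepatocyte share will prompt a review of that organ's handling and pressure record. A low share will be reported as low contamination, and no later fraction is needed to confirm it.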